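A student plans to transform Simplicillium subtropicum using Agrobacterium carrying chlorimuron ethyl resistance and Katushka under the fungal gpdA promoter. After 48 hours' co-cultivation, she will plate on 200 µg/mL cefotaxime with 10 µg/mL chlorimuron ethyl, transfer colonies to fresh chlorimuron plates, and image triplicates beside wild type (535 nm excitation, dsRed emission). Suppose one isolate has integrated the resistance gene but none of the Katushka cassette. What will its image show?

The isolate will look like the wild type, showing only faint background autofluorescence and no Katushka signal in all three replicates, even though it grows on chlorimuron.

Resistance and fluorescence come from separate genes. The resistance gene lets the fungus survive selection, but without the Katushka coding sequence it cannot make the red fluorescent protein. Such isolates can arise when the transferred DNA is truncated before or during integration.

Could leftover Agrobacterium, which still carries the whole plasmid, make the colony look red? That would require many surviving bacteria that also express the reporter strongly. Cefotaxime at 200 µg/mL suppresses them, transfer to fresh plates reduces carryover further, and the fungal gpdA promoter should drive little if any bacterial expression. They are therefore very unlikely to give a visible colony signal.

The imaging settings can detect Katushka, so transformants expressing an intact cassette should appear red under the same conditions. This isolate would be scored as chlorimuron resistant and nonfluorescent.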